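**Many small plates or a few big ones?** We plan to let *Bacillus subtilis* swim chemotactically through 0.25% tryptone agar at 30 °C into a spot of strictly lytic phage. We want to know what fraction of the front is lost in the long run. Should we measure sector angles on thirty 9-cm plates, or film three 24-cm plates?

**Best answer:** Lysogens refilling the sector would be the usual concern, but your phage cannot make them.

An angle, however, forecasts the future only if the edges hold their course. Cells that steer by a cue they consume leave it untouched wherever they die, and the surplus gradually turns their neighbours toward the gap. Your sector would hold such a surplus, so thirty angles could agree closely and all exaggerate the lasting loss.

Take the big plates. In *E. coli*, a straight, widening sector can close about 15 cm out, leaving a narrow infection that travels with the front. For *Bacillus* that is a suspicion, which filming will test. Inoculate near a corner, spot phage 2 cm ahead, cover with mineral oil and image for about 48 hours, longer if migration is slow. Report the lost fraction only once the gap width has levelled off and the infection keeps pace with the front.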